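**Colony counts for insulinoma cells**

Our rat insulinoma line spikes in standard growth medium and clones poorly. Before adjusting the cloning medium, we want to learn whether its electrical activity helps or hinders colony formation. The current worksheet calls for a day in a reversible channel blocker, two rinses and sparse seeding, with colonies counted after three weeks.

Keep the blocker on the cells until counting day. Excitable cells can compensate during silence and overshoot after rinsing, making helpful activity appear harmful.

1. Renew blocker at every feed and confirm that spiking stays suppressed, because lapses may stimulate the cells.
2. Compare these dishes with vehicle, since that comparison shows whether firing helps.
3. Keep rinsed dishes as a third, possibly stimulated group. Sample phospho-CREB before, during and several times after block, because rebound is unconfirmed in this line and no waiting period is known to remove it.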